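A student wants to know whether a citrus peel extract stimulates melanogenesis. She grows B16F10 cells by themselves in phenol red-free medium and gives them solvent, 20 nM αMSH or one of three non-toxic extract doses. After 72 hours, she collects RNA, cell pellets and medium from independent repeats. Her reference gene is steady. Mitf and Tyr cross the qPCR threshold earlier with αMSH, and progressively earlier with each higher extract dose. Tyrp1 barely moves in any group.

**Question 1. Most people would begin by comparing each extract dose with solvent. Is that sound here?**

Yes. That comparison can fail when an extract only amplifies signals, such as αMSH, that keratinocytes would supply in skin. Such an extract leaves transcripts flat in monoculture even though the positive control works. It needs retesting with an αMSH dose that does nothing alone, roughly 0.2 nM, or with keratinocytes. Here, however, Mitf and Tyr already respond to the extract by itself. There is no negative result to rescue, so she can keep her design.

**Question 2. How should she analyze the transcripts?**

For each sample, she subtracts the reference Ct from the target Ct to obtain ΔCt. She then subtracts the mean solvent ΔCt to obtain ΔΔCt and calculates fold change as 2^(−ΔΔCt). Technical replicates are averaged first, so that each independent repeat counts once. She runs an ANOVA on ΔCt and compares each dose with solvent, correcting for multiple comparisons. She also verifies that the positive control induced Mitf and Tyr. The flat Tyrp1 does not invalidate the run, since that gene may not respond even to αMSH.

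**Question 3. What remains before she can claim increased melanogenesis?**

She needs to show that enzyme activity and pigment follow the transcripts. Using lysates from the same treatments, she measures L-DOPA oxidation at 475 nm. She then reads melanin at 405 nm in both dissolved pellets and medium, because these cells release pigment. She subtracts extract blanks, since plant material can absorb light, and normalizes the readings to protein. If both measures rise with dose, she can report that the extract induces melanogenesis in B16F10 cells without added hormone. Whether it works in human skin remains a separate question.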